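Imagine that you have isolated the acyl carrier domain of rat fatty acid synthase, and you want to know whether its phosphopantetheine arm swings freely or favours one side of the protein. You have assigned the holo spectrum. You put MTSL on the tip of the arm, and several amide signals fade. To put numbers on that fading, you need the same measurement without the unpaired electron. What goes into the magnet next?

The same tube goes back in, after treatment with ascorbate. Your reference must visit the same conformations as the paramagnetic protein, and reduction changes the label by just one hydrogen atom.

You might be tempted by the acetylated analogue, ATSL. But a mobile arm is sensitive to its cargo, and ATSL can trap it in two long-lived states, probably docked on the surface. The mass spectrometer sees one species, while the peaks you most need appear twice. Pick one, and your denominator is about half what it should be, so the label seems too far away. We don't know how widely this happens, so always count your reference peaks against holo and reject a doubled set.

The order matters. First finish everything paramagnetic, including amide proton R₂. Then add a fivefold excess of ascorbic acid from a 200 mM stock and allow two hours at 25 °C. Don't substitute DTT or TCEP, which cut the label off. Check the pH, make sure recovery has levelled off, and measure again. Your enhancement is R₂ before reduction minus R₂ afterwards.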